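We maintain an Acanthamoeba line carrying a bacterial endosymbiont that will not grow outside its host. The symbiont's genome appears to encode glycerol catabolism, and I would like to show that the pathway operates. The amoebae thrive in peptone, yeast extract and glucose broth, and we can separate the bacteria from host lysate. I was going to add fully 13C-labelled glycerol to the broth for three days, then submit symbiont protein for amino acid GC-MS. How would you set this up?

Start with a short pilot in which some amoebae receive no glucose. Your tracer has to cross the host before the symbiont can use it. In J774A.1 macrophages carrying Listeria, glucose at only 2.5 mM can keep glycerol label out of both organisms, so a thriving culture can yield a misleading blank. Support for this is limited to that system, and your pilot will show whether it extends to amoebae.

1. Grow the culture in its normal broth until labelling begins.
2. Wash well and divide it between a glucose-free defined medium that the amoebae tolerate and the same medium with your usual glucose concentration. Avoid yeast extract, which can contribute sugars.
3. Add 20 mM [U-13C3]glycerol to both. Do not return a little glucose to the deprived culture at any medium change.
4. Harvest after about six hours. This time and concentration are starting values borrowed from macrophages, where keeping withdrawal brief is what protects the host.
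5. Compare viability, encystment and symbiont numbers between the cultures.
6. Submit host and symbiont protein as separate samples.
7. Remove the natural-abundance contribution and calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here n is the number of carbons, and fᵢ is the share of molecules with i labelled.

Read the two fractions together. If neither contains label, delivery is unproven and you have learned nothing about the pathway. If label appears only without glucose, adopt that condition. Symbiont enrichment clearly above host enrichment favours direct use, especially in an amino acid the symbiont makes itself. Similar enrichment could simply reflect imported amino acids. If only the host is labelled, consider whether the symbiont grows too slowly to make much protein in six hours.

Without a mutant defective in glycerol catabolism, describe direct use as likely. Also state that enrichment during withdrawal does not quantify use in normal broth, and that the assay misses unlabelled glycerol made by the amoebae.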